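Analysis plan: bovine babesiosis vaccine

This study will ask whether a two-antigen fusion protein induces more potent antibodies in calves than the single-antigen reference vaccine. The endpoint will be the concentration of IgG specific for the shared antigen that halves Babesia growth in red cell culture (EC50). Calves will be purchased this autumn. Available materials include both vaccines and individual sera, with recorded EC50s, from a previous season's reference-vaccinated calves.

The reference vaccine will be given to a fresh group of calves, on its original regimen, and only concurrent groups will enter the primary comparison. One intake will be randomized among fusion, reference and negative control, with equal intervals from final dose to bleed. Group sizes will follow from the spread of log EC50 and the smallest worthwhile difference.

Previous-season sera could create or conceal an advantage. In rabbits given a viral-vectored malaria vaccine, potency per microgram can differ two- to threefold between cohorts, and reanalysis does not close the gap. This is unexplained, thinly documented and not established for cattle or protein vaccines.

All samples will be assayed together on balanced plates. Each calf will contribute one EC50, or a lower bound if inhibition never reaches 50%.

Stored sera will be analyzed separately. Departure from their recorded values will prompt an assay and storage review. Comparison with the fresh reference group will test for a shift in calves, although it may miss one.

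The verdict will rest on the concurrent EC50 ratio, its confidence interval and specific IgG levels.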